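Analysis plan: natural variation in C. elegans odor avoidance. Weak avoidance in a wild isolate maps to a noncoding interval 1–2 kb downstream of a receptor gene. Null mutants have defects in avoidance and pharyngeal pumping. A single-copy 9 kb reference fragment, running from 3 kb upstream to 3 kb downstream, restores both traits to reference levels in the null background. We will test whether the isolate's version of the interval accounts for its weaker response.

We will use the existing 9 kb fragment. A variant outside a gene can signal distant regulation, and overlapping fosmids with long flanks would be appropriate if the DNA sufficient for rescue were unknown or a short construct left a phenotype uncorrected. Here, one copy already restores both traits and contains the entire mapped interval. There is no missing activity for a larger span to supply.

We will build a second version differing only in carrying the isolate's interval. Each version will be inserted as a single copy at the same site in the null background. At least three independent lines per version will be assayed on at least three days, blind to genotype, alongside both parental strains and marker-only null animals.

The primary comparison is the difference in avoidance index between versions, estimated with line and day as random effects. Pumping will be analyzed separately. Weaker avoidance with the isolate's interval would support a causal role. We will report that difference and its confidence interval beside the parental difference to judge how much it explains.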